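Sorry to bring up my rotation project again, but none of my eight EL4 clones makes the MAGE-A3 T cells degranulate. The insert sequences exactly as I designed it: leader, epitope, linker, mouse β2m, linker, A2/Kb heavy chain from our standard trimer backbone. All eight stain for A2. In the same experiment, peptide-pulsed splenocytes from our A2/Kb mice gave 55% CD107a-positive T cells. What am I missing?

My best bet is your backbone. A2/Kb trimers combining mouse β2m with either usual groove modification can fail to stimulate a good TCR at all. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation. A2 staining doesn't tell you what is in the groove, and sequencing only confirms that you built what you designed. The splenocytes show that the T cells work with A2/Kb, and eight identical failures point to the design, so don't screen more clones.

Check heavy chain position 84 (mature numbering). Standard backbones usually carry Y84A to make room for the linker, or Y84C paired with a cysteine at the second linker position to trap the peptide. I'd rebuild as human β2m leader, epitope, (G4S)3, mature human β2m, (G4S)4, then A2/Kb with native Y84 and H74L to stabilize peptide binding. It's unclear which change matters, and each epitope needs validating, so test a bulk pool against an irrelevant-epitope control.

Before ordering, check the epitope itself. Compare yours with the exact peptide you pulsed, since MAGE-A3 has several A2 epitopes, including 112-120 and 271-279. Then run the translated construct through SignalP, because leftover cloning residues or shifted leader cleavage would give the wrong N terminus and call for a new junction or leader. While the map is open, check for an inherited α3 mutation that removes CD8 binding, and revert it if present.

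At the bench, pulse two clones with 1 to 10 µM peptide for an hour, wash, and repeat the assay alongside unpulsed clones, your splenocytes and, ideally, pulsed EL4 expressing ordinary A2/Kb. Dye-label the targets, since EL4 is a T-cell line and can contaminate your gate. Rescue points to the encoded peptide or how it is held. No rescue is ambiguous, because trimers resist peptide exchange, but if ordinary A2/Kb works, the trimer is at fault. If both fail, try another host line.

If the rebuild also fails, vary the groove substitutions with human β2m, or move to ordinary A2/Kb plus an ER-targeted or ubiquitin-fused minimal epitope. That removes the linker and bypasses proteasomal processing, which is poor for 271-279 from full-length MAGE-A3, though mouse cells may still load the peptide poorly.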